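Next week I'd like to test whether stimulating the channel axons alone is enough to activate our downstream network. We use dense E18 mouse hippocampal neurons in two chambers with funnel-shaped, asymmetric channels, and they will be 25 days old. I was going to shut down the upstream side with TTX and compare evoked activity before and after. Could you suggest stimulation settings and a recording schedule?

The most important change is to use CPP plus CNQX as your silencer. Upstream TTX costs you most downstream responses, probably by disabling the very axons you stimulate. Because the downstream spontaneous rate holds, you might wrongly conclude that axonal stimulation is insufficient. The glutamate antagonists remove upstream responses and keep downstream spiking near its starting level. It's an imperfect comparison, with TTX judged in older cultures by a different measure, but they're your best option.

Start with spontaneous and evoked baselines. For each evoked block, give 200 biphasic pulses (±800 mV, 260 µs per phase) at 3-second intervals. Repeat after a sham exchange, then again with the antagonists upstream at 50 µM final. Ignore the 20 minutes following any handling. Leave the downstream medium about 2 mm higher to oppose spread, though this may not protect the channels.

Count spikes 10–300 ms after each pulse on both sides, checking upstream for surviving intrinsic or directly evoked firing. Answer your question by comparing the downstream antagonist block with the sham block.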